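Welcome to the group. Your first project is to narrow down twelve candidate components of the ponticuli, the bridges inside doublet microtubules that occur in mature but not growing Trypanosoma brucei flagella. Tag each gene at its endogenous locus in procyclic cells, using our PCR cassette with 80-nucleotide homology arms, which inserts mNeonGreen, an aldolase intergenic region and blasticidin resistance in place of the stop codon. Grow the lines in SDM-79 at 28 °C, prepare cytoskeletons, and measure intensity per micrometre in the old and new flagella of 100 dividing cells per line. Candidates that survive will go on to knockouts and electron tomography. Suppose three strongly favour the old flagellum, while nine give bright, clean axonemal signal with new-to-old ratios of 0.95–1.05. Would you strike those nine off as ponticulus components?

A ratio near one tells you that equal amounts of fluorescent fusion protein remain per micrometre in both flagella, so I'd ask whether a real ponticulus component could give that result. Background or autofluorescence could flatten a ratio, but hardly with bright, clean axonemal signal. Extraction removes the soluble pool, and measuring per micrometre handles the shorter new flagellum. Slow fluorophore maturation would make the new flagellum dimmer, so it can't explain the nine.

Then I'd ask whether the fusion is made in the same amount, and at the same time, as the native protein. Using the endogenous locus sounds reassuring, but trypanosomes transcribe their genes polycistronically and control expression largely after transcription, especially through the 3′ untranslated region. Your cassette puts the aldolase sequence directly after the tag, separating the message from its own 3′ region. If a component normally stays out of growing flagella because it is scarce, or is made only at a particular stage, excess or untimely expression could load it into the new axoneme early. That would give exactly this bright, even signal, and counting 100 cells would only measure it more precisely.

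Do the three that favour the old flagellum clear the cassette? They show that the imaging detects asymmetry, but their timing might be set by binding site availability or by regulation that survives tagging. They can't vouch for the other genes. Many of the nine may well be ordinary axonemal proteins, but this construct risks erasing the very difference you are selecting for.

So I wouldn't strike them off, and I'm fairly sure these data can't justify doing so. Move the three forward, and retag the nine with their native 3′ regions preserved, most simply at the N terminus. Drop from the shortlist those that still label old and new flagella equally.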